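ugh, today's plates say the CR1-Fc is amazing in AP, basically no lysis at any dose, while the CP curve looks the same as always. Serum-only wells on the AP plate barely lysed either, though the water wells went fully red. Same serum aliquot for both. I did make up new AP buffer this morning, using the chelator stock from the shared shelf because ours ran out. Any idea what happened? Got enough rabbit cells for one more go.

My bet is that the shared stock was EDTA rather than EGTA. EDTA removes the magnesium the alternative pathway needs, so nothing lyses. Your normal CP curve says the serum is broadly fine, and the water wells only show that the cells were there. With no serum-only lysis, today's AP plate says nothing about the CR1-Fc.

The other candidates are omitted magnesium, a wrong stock concentration, or pH, since EGTA that hasn't been neutralized can acidify the buffer. Check the bottle and your arithmetic, and test the pH of this morning's buffer.

Either way, remake it with known EGTA, borrowed or freshly dissolved with NaOH. Aim for 5 mM MgCl2 and 5 to 10 mM EGTA in calcium-free gelatin veronal or HEPES saline at pH 7.4, or follow your usual recipe. Wash the remaining cells in the new buffer, especially if they sat in today's.

Before committing them, spend a few wells on serum in new buffer, serum in today's buffer, buffer alone and water, for 30 minutes at 37°C. If only the new buffer restores serum lysis, run the full plate. If neither does, try a fresh serum aliquot at your usual concentration and double it, since AP activity fades with dilution or mishandling sooner than CP. Keep the remaining cells cold until that control works.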